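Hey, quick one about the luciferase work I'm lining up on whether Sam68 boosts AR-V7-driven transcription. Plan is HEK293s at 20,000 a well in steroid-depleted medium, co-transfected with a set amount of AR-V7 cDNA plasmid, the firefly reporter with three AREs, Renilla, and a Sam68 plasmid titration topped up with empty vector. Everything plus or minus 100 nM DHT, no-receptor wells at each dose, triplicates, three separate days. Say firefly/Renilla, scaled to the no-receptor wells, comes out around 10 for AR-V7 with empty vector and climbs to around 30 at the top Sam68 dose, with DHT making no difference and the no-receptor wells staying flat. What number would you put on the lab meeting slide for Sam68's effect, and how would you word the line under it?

The relevant comparison is AR-V7 with Sam68 against AR-V7 with empty vector, giving 30 divided by 10. The value of 30 includes the receptor's own tenfold effect.

A general effect on the reporter, or a fall in Renilla, could inflate that ratio. Either should also shift the no-receptor wells, and these stay flat. The indifference to DHT fits a receptor lacking the ligand-binding domain.

Receptor abundance does not necessarily cancel, because equal plasmid need not give equal protein, and no-receptor wells cannot reveal a difference. Using cDNA bypasses Sam68's influence on AR splicing, and Renilla absorbs shared changes in plasmid expression. Explaining the whole result would take a selective rise in AR-V7 of roughly threefold, assuming a proportional response. Nothing here points to that, although an RNA-binding protein could contribute in this way. It would change the mechanism while leaving the increase in AR-V7-dependent output intact.

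The slide should say about threefold, with the line: "Sam68 dose-dependently increases AR-V7-driven ARE reporter activity, up to about threefold over empty vector, with or without DHT (HEK293; AR-V7 protein levels not yet measured)." An AR-V7 blot across the titration is needed before claiming coactivation or greater activity per receptor.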